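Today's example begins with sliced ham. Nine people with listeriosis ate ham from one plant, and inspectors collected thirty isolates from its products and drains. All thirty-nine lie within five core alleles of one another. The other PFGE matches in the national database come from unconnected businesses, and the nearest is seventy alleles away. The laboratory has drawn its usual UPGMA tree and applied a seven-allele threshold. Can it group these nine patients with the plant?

Yes, it can. Let us see why, and then walk through the work.

You would worry if a lineage had recently spread among several producers. An unrelated isolate might then sit closer to some outbreak members than they sit to each other. A threshold could let it in, and UPGMA, assuming equal rates, could attach it ahead of a divergent true member. That is when you need to judge clades on a rooted neighbor-joining tree.

But look at our numbers. The whole group spans five alleles, and the nearest outsider is seventy away. Nothing is competing for a place in this cluster, so changing the algorithm is very unlikely to change its membership. The laboratory should carry on with its usual procedure.

First, it checks the sampling. Thirty plant isolates give a view of the diversity at the source, and the database supplies the unrelated comparisons.

Second, it checks the allele calls, using the combined assembly-based and assembly-free results and leaving out loci missing from either member of a pair.

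Third, it reads the UPGMA tree and applies the threshold. All nine patients qualify, and every unconnected isolate stays out. Both the internal range and the distance to the nearest outsider go in the report.

Fourth, it runs the whole-genome confirmation that belongs in any such investigation. Whole-genome MLST will do. If it prefers SNPs, it maps to a close, ideally closed genome, filters out groups of three or more variants within 1,000 bases, builds a bootstrapped maximum likelihood tree, and checks the counts without any outgroup.

Last, it looks at the reads behind any disagreement and sets the result beside the interviews and traceback. These patients all ate the ham, so their exposures support the straightforward reading.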